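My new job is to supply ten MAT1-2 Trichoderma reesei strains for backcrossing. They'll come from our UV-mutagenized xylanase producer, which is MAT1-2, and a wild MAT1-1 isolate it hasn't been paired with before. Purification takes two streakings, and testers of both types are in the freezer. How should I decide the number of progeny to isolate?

Doubling ten would assume that every genotype has the same chance of reaching my bench alive. Mutagenesis can leave harmful changes that remove some offspring, along with whatever alleles lie nearby, and random picking can't bring them back.

My producer has that history, and I'll only type what survives two streakings. RutC30 with its usual wild-derived partner gives only about a quarter MAT1-2, probably for this reason. My pair could lean either way or not at all, but a similar skew would turn twenty isolates into five useful strains.

I'll treat 1:1 as unverified and measure the whole-population fraction, p, in this actual cross. That means freezing spare ascospores and typing a pilot of 50–100 isolates, unselected for secretion, since good producers can be enriched for one type. The pilot may supply all ten. If I'm still k short, I'll need k/p more on average, and I'll budget using p's lower confidence limit.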